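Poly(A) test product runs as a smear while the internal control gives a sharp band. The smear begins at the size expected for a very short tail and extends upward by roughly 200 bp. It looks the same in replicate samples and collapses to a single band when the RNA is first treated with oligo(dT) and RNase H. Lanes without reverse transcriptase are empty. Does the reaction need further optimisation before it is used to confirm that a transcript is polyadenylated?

No, the reaction is working, and this is the expected result for a polyadenylated transcript. Tails vary in length between molecules, so the product runs as a smear, while the internal control has two fixed primer sites and gives a sharp band. The collapse after oligo(dT) and RNase H treatment shows that the extra length is poly(A), and the empty lanes without reverse transcriptase exclude DNA contamination.

Keep the conditions as they are. For the figure, run treated and untreated samples side by side with the controls and a 100 bp ladder. You can report tails extending to roughly 200 nt, but avoid reading smear intensity as the true length distribution, since PCR favours shorter products.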